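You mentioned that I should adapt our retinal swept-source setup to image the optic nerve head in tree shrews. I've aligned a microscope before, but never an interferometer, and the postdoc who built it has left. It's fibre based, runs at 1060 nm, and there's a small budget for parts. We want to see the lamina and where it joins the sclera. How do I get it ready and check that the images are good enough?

Leave the fibre interferometer alone and adapt only the sample arm and reference delay. First photograph everything, back up the settings and record a mirror image as your baseline. The beam is invisible, so get a viewing card and a laser safety check.

- Aim for a beam about 1 mm wide at the cornea, pivoting at the pupil. Spend the budget on a suitable final lens, an adjustable animal mount and a rigid contact lens.
- Shorten the reference path to suit the roughly 8 mm eye. Coming from a human eye, that's about 22 mm of air, plus any sample arm changes.
- Using an attenuated mirror, optimise polarisation and dispersion until the peak width approaches the source specification. Clean the connectors first if signal is weak.
- Start around 1 mW at the cornea, subject to your exposure calculation and animal approval. Keep the anaesthetised animal warm, dilated and lubricated.
- Scan about 2 by 2 mm, focused on the lamina, averaging 10 to 20 frames.

The images are good enough when you can trace the anterior lamina to the sclera in most radial sections and repeat measurements after repositioning, with errors well below your expected effect. Rescale lateral distances for the small eye. If vessels hide the insertion, try another entry angle and shadow compensation, then confirm against histology.

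A dark band at the insertion with no vessel above may come from scleral birefringence, which can make intact tissue look detached despite averaging. If your setup records two orthogonal polarisation channels, balance their reference powers and sum their intensities to remove it. Otherwise, treat such gaps as unconfirmed until you have sections.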